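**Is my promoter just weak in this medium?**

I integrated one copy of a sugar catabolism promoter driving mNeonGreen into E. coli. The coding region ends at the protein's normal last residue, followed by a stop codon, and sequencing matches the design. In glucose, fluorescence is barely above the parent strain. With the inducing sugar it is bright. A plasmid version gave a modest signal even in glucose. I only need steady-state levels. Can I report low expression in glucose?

**Best answer:** Your protein ends at its normal last residue, so it carries no degradation tag. Yes, low expression is the right reading.

A dim integrant deserves suspicion when it carries an ssrA tag such as AAV or LVA. Those can work on plasmids yet wipe out a strong promoter's signal at single copy, and mNeonGreen is particularly susceptible. In that case you would try ASV and check it against an untagged strain, because tag behavior differs from lab to lab.

You already have the untagged strain, and its brightness after induction shows that the reporter works at this locus. The plasmid's extra copies can account for its higher signal in glucose. Stable protein also suits a steady-state comparison, so nothing needs rebuilding.

Grow replicate cultures for enough generations in each medium to dilute out earlier protein, and sample at matched density. Subtract medium blanks, divide fluorescence by optical density, and subtract the parent's value in the same medium. If the glucose readings overlap the parent's, report them as below your detection limit.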